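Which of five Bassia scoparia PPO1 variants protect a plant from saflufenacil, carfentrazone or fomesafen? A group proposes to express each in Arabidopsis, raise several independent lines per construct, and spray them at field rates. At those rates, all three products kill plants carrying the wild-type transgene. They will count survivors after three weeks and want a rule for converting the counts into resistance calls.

An organism survives a herbicide either because it resists the compound or because the treatment would not have stopped a sensitive individual anyway. A survival count becomes evidence of resistance once the second possibility is excluded.

Let w be the fraction of wild-type controls that survive, and let p be the fraction of otherwise doomed individuals that a variant protects. Variant survival is then v = w + (1 − w)p, which rearranges to p = (v − w)/(1 − w).

As w approaches 1, v approaches 1 for any value of p, and the assay loses its information. This happens on plates of yeast complemented with B. scoparia PPO1. Saflufenacil is weaker there at pH 6 than at pH 3, carfentrazone is weaker at pH 3, and surface-applied fomesafen permits growth at both. Such plates need a pH chosen for each compound, or a different assay.

Here the test is on whole plants, and all three sprays kill those with the wild-type transgene. Thus w is essentially zero, and the formula reduces to p = v. The ordinary procedure follows.

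1. Grow confirmed transgenic plants of every line to the same stage, and randomize them among replicate trays with the wild-type transgenic controls.
2. Spray each product at its field rate, keeping a mock-sprayed set to show that each line is healthy.
3. At three weeks, count plants that are alive and producing new growth.
4. Divide survivors by plants sprayed for each line and herbicide, and report the fraction with a confidence interval beside the control value.
5. Compare independent lines of each construct, since insertion site affects expression.

No pH series is called for. The group should spray as proposed and call a variant resistant to a herbicide when its independent lines consistently survive it.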